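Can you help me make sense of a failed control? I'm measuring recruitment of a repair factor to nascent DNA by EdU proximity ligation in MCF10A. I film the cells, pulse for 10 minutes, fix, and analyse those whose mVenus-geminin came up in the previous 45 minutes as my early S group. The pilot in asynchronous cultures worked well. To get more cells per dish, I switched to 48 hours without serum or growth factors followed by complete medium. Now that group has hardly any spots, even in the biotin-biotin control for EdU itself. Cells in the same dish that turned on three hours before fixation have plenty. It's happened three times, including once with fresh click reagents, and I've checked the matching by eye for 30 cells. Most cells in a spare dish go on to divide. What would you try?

Your early group probably hasn't started making detectable DNA. Geminin reports APC/C-Cdh1 switching off, which nearly coincides with S entry in cycling cells. In MCF10A released from starvation, EdU incorporation lags by roughly an hour, so your 45-minute window falls in the gap. The bright three-hour cells show that labelling and detection work.

The exact lag depends on your reporter and how you call onset. I'd repeat the release, pulse for 10 minutes, click on a fluorescent azide, and plot nuclear EdU against time since geminin onset, alongside an asynchronous dish.

1. If EdU starts after a consistent lag, shift your 45-minute window accordingly for released cells only, probably to about 60 to 105 minutes after onset.
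2. If the lag varies, time cells from PCNA foci or loss of a PIP-degron reporter.
3. If EdU starts promptly but faintly, synthesis is slow, so try a 20-minute pulse.

The safest fallback is more asynchronous dishes, especially as the first S phase after quiescence can carry replication stress that alters repair factor recruitment.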